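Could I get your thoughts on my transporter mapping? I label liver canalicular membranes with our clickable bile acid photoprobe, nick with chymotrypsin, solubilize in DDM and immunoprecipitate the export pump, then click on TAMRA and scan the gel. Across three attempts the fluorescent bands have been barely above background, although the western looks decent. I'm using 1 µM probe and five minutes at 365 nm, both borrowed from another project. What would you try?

I'd raise the probe concentration first. The pump's Km for bile acids is typically several to tens of micromolar, so 1 µM may occupy very little of it. Try 1, 5, 20 and 50 µM, with and without about 200 µM taurochenodeoxycholate as competitor. Then compare 5, 15 and 30 minutes of UV, uncovered on ice, a few centimeters from the lamp. Five minutes can suffice for a diazirine, but benzophenones often need 30 or more, and simple aryl azides need shorter wavelengths.

In the same experiment, click some extract before immunoprecipitation and include an undigested sample. A competable pump band in the extract but not the precipitate suggests poor clicking on beads, so click first or elute in SDS without reductant and click afterward. Signal only without chymotrypsin suggests the labeled piece is lost while the epitope survives, which would explain the decent western. In that case, digest less or after capture, loading everything.

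If everything is dim, test the click on a known clickable protein. Use 25 µM TAMRA reagent, 1 mM copper sulfate, 100 µM TBTA and 1 mM fresh TCEP for an hour, avoiding Tris and EDTA. Warm samples at 37 °C rather than boiling, which aggregates the pump, and scan before staining.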